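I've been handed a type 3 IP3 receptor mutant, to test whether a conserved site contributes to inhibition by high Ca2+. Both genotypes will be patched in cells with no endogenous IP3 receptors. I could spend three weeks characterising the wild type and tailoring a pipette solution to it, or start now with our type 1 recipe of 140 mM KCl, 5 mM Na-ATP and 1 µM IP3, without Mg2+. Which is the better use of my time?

The usual fear would be recording another subtype by mistake, but these cells have no others to offer.

The subtler issue is inheriting a modulator concentration without knowing where it sits on the new protein's response curve. If it lies on the plateau, the modulator may dominate behaviour so thoroughly that a mutation makes no visible difference.

Free ATP can do this to type 1, whose EC50 is about 150 µM. The mechanism is unproven, and subtypes differ in ATP affinity, so for type 3 I have only a suspicion. Still, the error would be a false negative, and I might announce that a conserved site works differently between subtypes when my solution was responsible.

I'll take the three weeks. In type 1, Mg-free 5 mM ATP can completely obscure an inhibition defect that shows at 100 µM, and varying IP3 doesn't help, so ATP is the ingredient to titrate. I'll measure the wild-type type 3 EC50 and compare genotypes near it, without assuming that 100 µM transfers. Starting with 0.05 to 300 µM free Ca2+, buffered and measured at each ATP level, I'll find the falling limb, extend the range if needed, and replicate there. I'll keep 5 mM ATP as the second condition. If the masking carries over, the genotypes should separate near the EC50 and converge when ATP saturates.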